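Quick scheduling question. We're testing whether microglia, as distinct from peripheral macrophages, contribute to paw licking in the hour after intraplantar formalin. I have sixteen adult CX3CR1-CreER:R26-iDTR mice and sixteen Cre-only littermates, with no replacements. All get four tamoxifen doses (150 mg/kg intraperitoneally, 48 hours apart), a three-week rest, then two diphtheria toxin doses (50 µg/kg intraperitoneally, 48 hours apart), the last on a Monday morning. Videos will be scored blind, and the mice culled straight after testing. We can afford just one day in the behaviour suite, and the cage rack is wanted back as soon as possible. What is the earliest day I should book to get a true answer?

Your videos will measure a difference in licking between genotypes. Attributing it to microglia requires that, during that hour, spinal microglia are depleted while peripheral macrophages are close to normal. Tuesday should satisfy the first condition, but the second needs examining.

The three-week rest works because circulating monocytes are replaced from unrecombined precursors and lose toxin sensitivity. Peripheral macrophages do not all turn over that quickly. CX3CR1-positive residents in dorsal root ganglia, nerve and skin can persist for weeks or months, so some will probably still carry the receptor and die alongside the microglia. These cells lie along the very pathway formalin stimulates. Reduced licking on Tuesday could therefore reflect their loss, even with normal blood counts.

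What can separate the populations is their recovery. Emptied peripheral niches can recruit toxin-resistant monocytes within a few days, whereas microglia must regrow mainly from sparse survivors, usually remaining low for about three days and rebounding substantially by a week. Wednesday leaves little time for peripheral refilling, while Friday onward increasingly risks a false negative from returning microglia. Replacement macrophages may not behave exactly like the originals, so the separation will be imperfect.

The other concerns do not move the date. Both groups receive tamoxifen and toxin and carry the same Cre allele, which balances direct drug effects and reduced CX3CR1 dosage. Blind scoring with sixteen per group is reasonable. Inflammation from dying microglia is a limitation of the model, but waiting it out would also forfeit the depletion.

Book Thursday, three days after the last toxin dose. I am moderately confident in that window, since peripheral recovery is inferred for your mice. At the cull, collect lumbar cord, dorsal root ganglia, sciatic nerve and uninjected paw skin from both groups for Iba1 counts, and call the effect microglial only if microglia remain depleted while peripheral macrophages are near control levels.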